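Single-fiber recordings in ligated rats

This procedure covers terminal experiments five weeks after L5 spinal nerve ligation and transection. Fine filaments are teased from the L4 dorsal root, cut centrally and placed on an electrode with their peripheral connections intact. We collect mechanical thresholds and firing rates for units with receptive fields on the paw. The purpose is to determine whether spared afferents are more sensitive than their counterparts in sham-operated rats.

By five weeks, L5 may have grown around its ligature and reached the paw. This complicates withdrawal tests and dorsal horn recordings, where input from several roots converges. Regenerated L5 afferents still enter through the L5 root, however, so they are absent from the L4 filaments used here. Follow the standard procedure without re-cutting L5.

1. Trace the root to the L4 ganglion, because the root's identity establishes which segment supplies each unit.
2. Record from the end that leads to the periphery, so that impulses come directly from the afferent without passing through the cord.
3. Isolate a unit by spike shape and map its receptive field, to avoid pooling different fibers.
4. Measure background firing, then apply graded forces at fixed intervals. Consistent spacing keeps fatigue from biasing the comparison.
5. Compare the same fiber classes in ligated and sham rats, accounting for animal identity because units from one rat are not independent.
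6. Report the results as properties of L4 afferents, since the recording site determines their origin.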